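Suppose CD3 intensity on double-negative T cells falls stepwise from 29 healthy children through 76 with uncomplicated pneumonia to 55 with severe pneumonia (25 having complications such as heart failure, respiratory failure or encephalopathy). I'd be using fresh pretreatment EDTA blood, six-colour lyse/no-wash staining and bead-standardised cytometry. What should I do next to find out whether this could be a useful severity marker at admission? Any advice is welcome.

I picture a double-negative T cell in a sick child, internalising its receptor after stimulation and then waiting in EDTA. Would it still look the same when stained? Surface CD3 can drift with storage, but creating three ordered groups would require delays that tracked severity. With fresh pretreatment blood and bead standardisation, I think that unlikely, and recorded processing times can confirm it.

Am I following the same kind of cell in every child? This gate includes gamma-delta cells, whose subsets differ in CD3 brightness and vary with age. A changing mixture could lower intensity without any cell losing CD3. That would alter the explanation, but would spoil the marker only if age accounted for the gradient.

I also wonder about the 25 complicated cases. Heart failure, respiratory failure and encephalopathy are manifestations of severe pneumonia, so I would keep them. Comparing the other 30 severe cases with the 76 uncomplicated ones will show whether the signal extends beyond obviously critical illness.

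I would treat this as a credible candidate and next measure discrimination between the 55 severe and 76 uncomplicated cases, leaving out healthy children, who would flatter performance. I would plot the overlap, estimate the ROC curve and choose a sensitive threshold, then ask whether CD3 intensity adds to age, illness duration, oxygen saturation, clinical signs, CRP and lymphocyte count. If it does, I would lock the gate and calibrated threshold and test consecutive new admissions, particularly for predicting deterioration in children who are not yet severe.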